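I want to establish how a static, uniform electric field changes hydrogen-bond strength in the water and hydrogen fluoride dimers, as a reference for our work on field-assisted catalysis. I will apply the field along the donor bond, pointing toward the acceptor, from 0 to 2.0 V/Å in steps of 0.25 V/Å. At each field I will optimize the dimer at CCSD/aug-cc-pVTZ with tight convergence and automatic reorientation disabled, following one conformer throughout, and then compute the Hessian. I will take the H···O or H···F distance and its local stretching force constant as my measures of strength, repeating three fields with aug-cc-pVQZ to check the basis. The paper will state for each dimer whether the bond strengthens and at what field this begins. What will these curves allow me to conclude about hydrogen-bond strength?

Both of my measures describe the bottom of the well. The distance locates the minimum and the local force constant gives its curvature, but neither says how far it lies below the separated molecules. These quantities often move together at zero field. Here the field also acts on the fragments, so that relationship could fail.

The sizes matter. One debye aligned with 1 V/Å is worth about 4.8 kcal/mol, so a water molecule gains roughly 18 kcal/mol at my highest field before polarization. With its donor OH along the field, its dipole is about 52 degrees off axis. Once free, it could recover around 7 kcal/mol just by turning, more than the zero-field binding energy of about 5. Mutual polarization will offset some of that, but the bond could become shorter and stiffer while the dimer becomes easier to separate. In HF the donor dipole is already aligned, and the compromise falls mainly on the tilted acceptor. The two dimers could therefore have similar stiffness curves and different binding trends.

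Agreement between distance and force constant would not expose this, since both respond to the same local compression. Neither would quadruple zeta, although it should reveal ordinary basis error or diffuse functions beginning to draw electrons away at high field. Tight convergence and following one conformer deal with numerical noise and jumps between structures, but supply no dissociation limit.

There is also a torque whenever the total dipole is off the field axis. Disabling automatic reorientation only fixes the coordinate frame, so the optimizer can still turn the donor bond away from the field.

I am confident that the curves can show whether each bond shortens and stiffens, with any onset resolved only to my 0.25 V/Å spacing. I cannot tell from them whether binding increases, which matters for catalysis. I will therefore keep the scan, explicitly hold the donor bond on the axis, and add counterpoise-corrected dissociation energies against monomers relaxed and freely aligned in the same field. The paper will report stiffness and binding separately, and claim stronger binding only where that energy rises.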